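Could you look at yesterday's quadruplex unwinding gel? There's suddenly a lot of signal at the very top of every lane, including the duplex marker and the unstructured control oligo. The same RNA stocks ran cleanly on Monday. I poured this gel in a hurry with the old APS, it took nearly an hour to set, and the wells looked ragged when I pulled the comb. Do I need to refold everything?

No, don't refold yet. This is almost certainly a badly polymerised gel. The duplex marker and unstructured oligo are stuck too, so quadruplex folding can't explain it, and the slow set and ragged wells point to tired APS. Partly polymerised acrylamide in and around the wells holds back whatever you load.

I'd pour another and run the same stocks:

- Make fresh 10% APS and use about 100 µL, with 10 µL TEMED, per 10 mL of gel mix at room temperature. If the powder is damp or caked, open a new bottle.
- Keep the leftover mix in a tube. It should set in 10 to 15 minutes, and if it doesn't, replace the TEMED next.
- Give the gel 45 to 60 minutes in total, then ease the comb out under buffer.
- Flush the wells with a syringe, pre-run for 20 to 30 minutes, and flush again just before loading. Keep your usual KCl concentration in the gel and running buffer.

Before spending any enzyme, load just the marker, control oligo and folded RNA. If all three run as they did on Monday, go ahead with the assay.

If they still stick in a well-set gel, make fresh loading and running buffers, since every lane shares those. If the signal later returns only in lanes containing enzyme, it is probably protein-bound RNA. Stopping with about 0.5% SDS and 20 mM EDTA, then treating with 0.5 mg/mL proteinase K for 10 to 15 minutes, should release it. Refolding is only worth doing if the quadruplex sticks without protein while both controls run cleanly.

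I wouldn't quantify yesterday's gel, because the wells may not have retained substrate and product equally. If you have any of the stopped reactions left, rerun them for a qualitative look. Freeze the new APS in small aliquots at −20 °C so there's a good one ready next time you're rushed.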